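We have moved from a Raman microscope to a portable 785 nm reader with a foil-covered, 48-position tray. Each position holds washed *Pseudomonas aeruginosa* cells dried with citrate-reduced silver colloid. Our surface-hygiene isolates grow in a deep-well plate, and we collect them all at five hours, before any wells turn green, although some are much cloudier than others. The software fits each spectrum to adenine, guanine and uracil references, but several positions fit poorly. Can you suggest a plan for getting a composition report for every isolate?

Add pyocyanin, dried with your own colloid, to the references and refit the whole spectra. Look for bands near 1350, 1560 and 1600 cm⁻¹ in the poor fits. Drying appears to release what cells contain, so this normally secreted pigment can dominate washed samples from colourless wells. A nucleobase-only fit will miss or mislabel it on any reader.

Next, start the wells at one density and sample each isolate in early exponential, late exponential and stationary phase. Five hours may mean different phases in different wells. Pigment may dominate the middle harvest yet be negligible once the broth is green. Evidence for that timing is narrow, so establish it for your isolates and plates.

Bring every harvest to optical density 0.3, because crowding on the silver alters band ratios, and average several points per ring. Reserve positions for colloid, medium, filtered final wash and supernatant from undried cells mixed with colloid. Pigment found only with dried cells supports release. Repeat in triplicate on three days, and report contributors by isolate and growth phase.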